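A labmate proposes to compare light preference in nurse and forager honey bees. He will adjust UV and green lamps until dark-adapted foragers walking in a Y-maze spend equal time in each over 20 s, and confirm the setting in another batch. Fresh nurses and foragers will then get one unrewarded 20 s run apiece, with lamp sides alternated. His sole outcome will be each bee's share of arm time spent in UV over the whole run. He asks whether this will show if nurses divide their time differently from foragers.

A hasty verdict would reject this calibration just because it pairs UV with green, and would send him off to balance first entries. That would cost extra bees and could spoil the time match he needs.

The concern applies when lights matched on total time are used to score something else. Walking honey bees enter time-matched UV first only about a third of the time, and UV overtakes later. First choices, or totals from a shortened trial, therefore begin with a bias.

Here the outcome is total time over the same 20 s used for calibration. Green's early lead and UV's later recovery are both already included in the match. His comparison also has a measured reference group, and both groups meet the lamps for the first time at testing.

I approve the plan as written. He should match on time, calculate UV time divided by UV plus green time for each bee, and report the difference between nurses and foragers over the full 20 s with its confidence interval.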